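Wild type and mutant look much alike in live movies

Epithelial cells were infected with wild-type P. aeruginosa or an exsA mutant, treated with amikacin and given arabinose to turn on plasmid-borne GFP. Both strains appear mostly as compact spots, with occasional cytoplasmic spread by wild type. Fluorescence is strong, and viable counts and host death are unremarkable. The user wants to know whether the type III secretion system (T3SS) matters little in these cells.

**Possible cause.** Inducing GFP can itself diminish secretion and spread. The mutant is already confined to vacuoles, so the strains converge even when routine checks pass.

**Diagnosis.** Compare wild-type spread using inducible GFP and a T3SS-promoter GFP reporter. Then grow wild type with and without the inducible plasmid, each with and without arabinose. Trigger secretion with 2 mM EGTA and examine precipitated supernatants on a density-normalized gel. Test locally, because evidence is confined to one background and construct.

**Remedy.** Unless both secretion and spread are intact, repeat with the reporter in wild type. Retain induction for the mutant, which cannot activate the reporter. Lowering arabinose is an unproven fix.

Infect at a multiplicity of 10 and switch to 200 µg/mL amikacin with propidium iodide at 3 hours. Bring only mutant wells to 1% L-arabinose at 3.5 to 3.75 hours. Score location, rather than brightness, in living invaded cells hourly from 4 to 20 hours.

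**Remaining bias.** The reporter overlooks T3SS-off vacuolar bacteria. Restrict claims to expressing bacteria, or add inside/outside antibody staining of fixed wells.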